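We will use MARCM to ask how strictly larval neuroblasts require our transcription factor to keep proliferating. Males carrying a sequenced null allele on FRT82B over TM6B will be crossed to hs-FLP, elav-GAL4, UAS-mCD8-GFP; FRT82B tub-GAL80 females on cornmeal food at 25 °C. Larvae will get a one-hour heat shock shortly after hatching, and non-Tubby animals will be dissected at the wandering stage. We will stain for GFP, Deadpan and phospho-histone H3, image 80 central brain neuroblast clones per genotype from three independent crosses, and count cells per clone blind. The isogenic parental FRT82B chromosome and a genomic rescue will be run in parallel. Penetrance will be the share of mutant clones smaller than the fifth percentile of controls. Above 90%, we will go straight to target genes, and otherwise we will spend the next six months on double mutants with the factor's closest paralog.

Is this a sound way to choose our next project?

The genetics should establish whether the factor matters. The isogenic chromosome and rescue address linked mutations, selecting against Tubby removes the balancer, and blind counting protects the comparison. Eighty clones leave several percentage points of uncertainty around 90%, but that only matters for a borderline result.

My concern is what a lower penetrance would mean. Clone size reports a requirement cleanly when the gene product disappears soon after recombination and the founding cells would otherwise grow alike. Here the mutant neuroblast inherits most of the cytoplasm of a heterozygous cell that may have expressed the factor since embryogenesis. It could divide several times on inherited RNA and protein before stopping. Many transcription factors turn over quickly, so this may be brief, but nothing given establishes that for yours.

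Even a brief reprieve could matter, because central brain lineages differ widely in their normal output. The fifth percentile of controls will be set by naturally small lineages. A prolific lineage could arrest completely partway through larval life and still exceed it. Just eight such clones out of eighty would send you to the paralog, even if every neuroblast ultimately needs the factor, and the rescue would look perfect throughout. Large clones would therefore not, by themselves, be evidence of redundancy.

Nor would they necessarily be mutant. Could a lineage turn green without losing the wild-type allele? The design infers genotype entirely from loss of GAL80 repression and never checks it. Experimental evidence, though still thin, points to something that the genetics would not predict: tub-GAL80 can switch off spontaneously in central brain neuroblasts, giving heterozygous lineages that look just like true clones. The rate depends on the stock, but it can exceed the one in ten that your rule tolerates. Such lineages would still be cycling at dissection, so Deadpan and phospho-histone H3 would make them look like real escapers.

Run the crosses with a GAL4-independent marker distal to the FRT on the GAL80 arm, which true clones will lose. Score that marker blind to phenotype, and analyze only clones that lack it. Among those, check whether the large ones have stopped dividing, which allows for inherited protein and lineage size. If over 90% of verified clones are small or arrested, go to target genes. Otherwise, the paralog deserves testing.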